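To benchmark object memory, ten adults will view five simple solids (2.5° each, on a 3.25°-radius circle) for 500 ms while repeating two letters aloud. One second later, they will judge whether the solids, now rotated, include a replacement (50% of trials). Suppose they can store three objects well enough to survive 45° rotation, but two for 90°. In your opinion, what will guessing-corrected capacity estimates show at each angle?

This task measures how many objects are remembered well enough to be compared with their rotated versions. An observer detects a replacement when it involves one of those objects, and otherwise has to guess. With five solids, three usable representations allow detection on 60% of replacement trials, and two allow it on 40%. Repeating letters limits help from verbal rehearsal.

The estimate would reflect viewing time if 500 ms were too short to fill the available storage. Simple features enter working memory at very roughly 50 ms per item. Even allowing two or three times as long for a simple solid, three objects would need about 300 to 450 ms, and observers need not encode all five to reach their limit. The solids are large, separated and only 3.25° from the centre, so they can be distinguished without looking at each in turn. No mask is described, so processing can also continue briefly after they disappear. The exposure is therefore adequate, and because it is the same at both angles, it would not create a difference between them.

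Since the whole display returns at test, the appropriate correction is K = 5 × (H − F)/(1 − F), where H is the hit rate and F is the false-alarm rate. For illustration, if observers guess "replacement" on 20% of the trials in which they detect none, their hit rates will be 68% at 45° and 52% at 90°. The formula gives 5 × 0.48/0.80 = 3 and 5 × 0.32/0.80 = 2.

Allowing for sampling variation among ten adults, I expect estimates of about three objects at 45° and two at 90°.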